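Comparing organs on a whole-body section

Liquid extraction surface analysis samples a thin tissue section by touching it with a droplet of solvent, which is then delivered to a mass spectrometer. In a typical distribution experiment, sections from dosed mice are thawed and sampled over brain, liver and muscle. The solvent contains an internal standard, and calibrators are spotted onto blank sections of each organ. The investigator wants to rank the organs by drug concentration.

The droplet measures only drug that has survived handling and dissolves during brief contact. Drug spotted onto a surface need not behave like drug taken up in life, and a standard already in the solvent never has to leave tissue at all. Each organ can therefore read low by its own factor, which may put the organs in the wrong order.

Reserve part of each organ from the same mice for conventional homogenization and LC-MS/MS. Check stability in each matrix, and keep thawed time short. For every organ, calculate f as the geometric mean of the per-mouse surface/homogenate concentration ratios, with a confidence interval. Divide surface readings by that f. To compare organs A and B, multiply their raw ratio by f(B) / f(A), propagating both uncertainties.

Factors cannot be assumed from another drug, and scaling is unnecessary where the methods agree. Match the sampled anatomy closely, plot both measurements to check the correction, and mark scaled values. Without such recovery evidence, the section shows which organs the drug reaches but leaves their order open.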